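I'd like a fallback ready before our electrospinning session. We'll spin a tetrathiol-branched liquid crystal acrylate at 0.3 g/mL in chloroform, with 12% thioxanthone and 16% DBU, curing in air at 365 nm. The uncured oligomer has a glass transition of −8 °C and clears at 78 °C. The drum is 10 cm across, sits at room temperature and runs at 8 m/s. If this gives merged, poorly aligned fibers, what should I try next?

Your fibers will start losing their structure the moment they land, and only a reaction can stop them. Whenever a temporary shape is being captured chemically, temperature acts on the capture as well as the decay. Cooling seems to buy time, but if it delays solidification by more than it delays slumping, you end up worse off. Generic activation energies won't reliably tell you which effect is larger.

At room temperature your oligomer is some 30 degrees above its glass transition, so it keeps flowing until the acrylates gel, and oxygen holds that gelation back. If you read merging as a sign of too much warmth, you could spend the session on a chiller while the real fault is undercuring.

Try warming first. For these oligomers cured in air, a drum near 50 °C can give sharper, better aligned fibers than an unheated one. The probable reasons are quicker propagation, more mobile reactive ends and less oxygen inhibition. Support for this is only qualitative, 50 °C isn't a proven optimum, and chilling is untested.

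Use an infrared lamp to bring the drum surface to about 50 °C, well under your clearing point, with the chamber near 26 °C and the UV at 0.4 W/cm². Keep your initiator loadings. Wash the heated and unheated mats in dichloromethane, then compare them by both electron and polarized microscopy, since shape and alignment can fail separately. In fact, I would make the warm run your first of the day.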